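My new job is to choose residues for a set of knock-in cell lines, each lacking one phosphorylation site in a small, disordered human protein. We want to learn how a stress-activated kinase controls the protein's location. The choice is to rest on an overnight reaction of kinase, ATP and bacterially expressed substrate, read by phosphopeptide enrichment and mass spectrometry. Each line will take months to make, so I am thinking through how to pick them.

The usual route is to mutate the most confidently identified sites, but an identification doesn't tell me that our kinase added the phosphate. With bacterially made α-synuclein, about half the sites found with PKR appear with ATP alone as well. The picture changes from one lab to another, and I need to see whether our preparation does anything similar.

The essential step is to run at least three separate reactions with kinase and three without, all with ATP. One control won't do, as in the α-synuclein case it misses around half the shared sites. I'll spike every sample equally with β-casein and keep digestion, enrichment, measurement and searching the same. A blank and the controls go on the instrument first, and then I'll tabulate detections by site and condition.

If the controls all come back clean, I can attribute reproducible sites to our kinase preparation.

If they contain sites, my first move will be to try a comparison of amounts. I'll extract each phosphopeptide's peak area from all runs, identified there or not, normalise to β-casein, and require a gain that exceeds the variation among replicates. That includes sites never identified in the controls, since something detected a third of the time slips past three independent runs about 30% of the time. Should I need to trace the control signal, I'll also analyse no-ATP and phosphatase-treated substrate.

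For the leading candidates I want independent confirmation. Radiolabelled ATP incorporation into wild-type and alanine-mutant protein, with kinase-only reactions alongside, is one option that counts only fresh phosphate. If there are many real sites, though, a small drop won't rule one out.

Any site that fails to rise will stay on file as a possible target. I'll commission cell lines only for sites that clear the controls and hold up on confirmation.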